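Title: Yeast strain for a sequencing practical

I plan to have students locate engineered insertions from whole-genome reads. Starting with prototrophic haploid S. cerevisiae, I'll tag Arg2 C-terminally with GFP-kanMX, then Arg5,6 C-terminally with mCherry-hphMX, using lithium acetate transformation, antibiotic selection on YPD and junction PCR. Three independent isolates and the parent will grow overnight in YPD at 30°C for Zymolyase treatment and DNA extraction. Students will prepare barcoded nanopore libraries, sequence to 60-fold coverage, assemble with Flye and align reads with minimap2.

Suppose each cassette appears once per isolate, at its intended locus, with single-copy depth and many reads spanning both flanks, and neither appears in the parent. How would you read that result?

The practical depends on each cassette passing from a PCR product into a chromosome, and then into reads that reveal its position. The clearest opportunity for diversion comes at the second transformation. Because kanMX and hphMX share promoter and terminator sequences, the incoming cassette could recombine with the resident one and replace its marker. That would leave hphMX at ARG2, however, whereas the stated result places each cassette at its own locus.

Those shared sequences could also confuse alignment, and Flye could collapse a tandem insertion into one copy. Individual reads spanning both genomic flanks answer both concerns, since they show the whole insertion anchored in unique sequence. Single-copy depth further argues against extra copies left out of the assembly, and an ectopic insertion would be unlikely to escape 60-fold coverage. Absence from the parent supports the engineered origin of the cassettes and argues against substantial barcode leakage into that sample.

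The proteins have a more complicated fate. Arg5,6 is a precursor cleaved in mitochondria into two enzymes, so a C-terminal mCherry would follow the reductase and leave the kinase unlabelled. Arg2 associates with that kinase, and tagging might impair arginine synthesis without any obvious sign on rich medium. These points would matter for an imaging or metabolic experiment. Here, YPD supplies arginine and the students measure only DNA, so neither cleavage nor reduced enzyme activity should alter their answer. Small sequence errors within a tag would likewise leave its position unchanged.

The result can be read with high confidence as one correctly placed copy of each cassette in all three isolates. The risk of a hidden arrangement misleading the students is low, and the practical should go ahead as planned.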